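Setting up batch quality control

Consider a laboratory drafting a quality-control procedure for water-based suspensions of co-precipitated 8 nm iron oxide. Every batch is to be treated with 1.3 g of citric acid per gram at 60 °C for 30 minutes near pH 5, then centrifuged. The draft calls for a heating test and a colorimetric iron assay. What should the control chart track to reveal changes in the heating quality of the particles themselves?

A chart based on assayed iron would understate particle performance and confuse magnetic content with quality, because this process often leaves about half the iron nonmagnetic.

Measure each finished batch's moment at 250 K up to 5.5 T, subtract water's contribution, and extrapolate the linear high-field region to its zero-field intercept, m₀. The magnetic oxide concentration is c = m₀/(σ × aliquot volume). Write the assumed core magnetization, σ = 50 A·m²/kg, into the procedure, and check 0.7c against assayed iron. The quantity to chart is heating power/(c × heated volume).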